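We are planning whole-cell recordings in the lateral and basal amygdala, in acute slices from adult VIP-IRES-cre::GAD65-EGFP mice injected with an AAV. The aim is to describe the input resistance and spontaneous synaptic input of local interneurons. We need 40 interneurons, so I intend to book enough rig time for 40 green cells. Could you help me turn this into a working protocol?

Book time for about 60, and identify every cell by something other than its color. In this preparation, about a third of green cells stain for the principal neuron marker CaMKII, and about a quarter of those patched are principal neurons. Your 40 recordings would include around ten excitatory cells, all averaged in as interneurons.

1. Check your animals. Co-stain spare sections from about three mice for CaMKII (Abcam ab52476, 1:250) and either GABA or GAD67. Make sure that neighboring principal neurons stain well. Interneuron markers alone won't do, because they leave green principal neurons looking like unclassified interneurons.

2. Score about 100 green cells per mouse. Call the fraction that have CaMKII and lack the GABAergic marker p.

3. Set the sample size. If p is substantial, start with at least N/(1 − p) green cells for N interneurons. With N = 40 and p at a third, that makes 60 usable recordings.

4. Classify each recorded cell by its firing during depolarizing current steps. This is the step that protects your averages. Firing separates principal neurons from CCK basket cells, neurogliaform cells and interneuron-selective interneurons. Don't screen by soma size, since CCK basket cells are large too.

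5. Include 0.2% biocytin in the pipette, and confirm the class by morphology wherever you recover the fill. Firing and morphology agree, so keep a cell with a clear firing pattern even if its fill fails.

6. Report interneurons, principal neurons and unidentified cells separately. Why the principal neurons express EGFP is unsettled, so describe them simply as EGFP-positive principal neurons.

Keep recording until 40 cells qualify as interneurons, and calculate your interneuron input resistance and synaptic measures from those cells alone.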